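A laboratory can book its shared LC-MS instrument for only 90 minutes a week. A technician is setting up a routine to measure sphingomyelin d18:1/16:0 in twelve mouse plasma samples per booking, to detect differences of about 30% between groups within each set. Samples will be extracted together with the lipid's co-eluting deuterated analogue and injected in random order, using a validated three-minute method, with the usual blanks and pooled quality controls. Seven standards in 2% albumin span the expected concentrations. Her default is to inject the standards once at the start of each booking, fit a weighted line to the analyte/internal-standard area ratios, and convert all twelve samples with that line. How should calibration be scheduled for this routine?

The tightest constraint is instrument time. Ninety minutes allows at most thirty three-minute injections. Seven standards and twelve samples take 57 minutes, and about six blanks and pooled controls bring that to 75. This leaves 15 minutes for equilibration and injection overhead, so one curve fits, whereas a second, costing 21 minutes, would displace samples or controls.

That sacrifice might be justified if the response drifted enough to mimic a 30% difference. However, the last sample runs within about an hour of the standards, and the co-eluting deuterated analogue experiences the same source conditions as the analyte, so sensitivity changes largely cancel in the ratio. Even a residual drift of 10% across the run would shift the comparison between randomly ordered groups by only a few percent, and the pooled controls would reveal a trend large enough to matter.

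Albumin solution is not plasma, so recovery and ion suppression could differ between standards and samples. The analogue is present through both extraction and ionisation, though, and any remaining proportional bias shared by the samples cancels in a fold difference. Detector saturation could compress differences for such an abundant lipid, but the method is validated and the standards span the expected concentrations, so curvature would be visible. Carryover from the top standard would likewise show in the blanks. Repeating the curve would correct none of these problems anyway.

Could she calibrate less often instead? Reusing an old line would free time that twelve samples do not need, while assuming a stable response after a week of other people's use. A fresh line avoids that assumption, and differences between weekly lines do not enter comparisons made within a set.

She should proceed as planned, injecting the seven standards once at the start of each booking and converting all twelve samples with that weighted line.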